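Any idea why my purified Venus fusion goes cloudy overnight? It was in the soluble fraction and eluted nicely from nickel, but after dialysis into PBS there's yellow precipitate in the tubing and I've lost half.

Most likely the fusion isn't soluble enough in PBS at that concentration. Nickel eluates are concentrated, and dialysis typically halves the salt while removing imidazole and any glycerol that were helping. The yellow colour means Venus is still folded, which points to the partner or to folded molecules sticking together.

Next time, dilute to about 1 mg/mL straight after elution and dialyse cold into 20 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol. Check the fusion's predicted pI and choose a pH at least one unit away, since PBS may sit right on it. If the partner has free cysteines, add 0.5 mM TCEP, unless it needs disulfides. Leached nickel can also cluster His tags, so add 1 to 2 mM EDTA to the eluate before dialysis, provided the partner doesn't need metal.

To tell these apart, dilute small aliquots into PBS alone, with extra salt, at a different pH, with TCEP or with EDTA, keeping protein concentration equal. Leave them overnight, spin, and compare the yellow pellets. If all precipitate, use a quick desalting column and freeze aliquots immediately, or try an MBP fusion.

If you sonicated E. coli, the fusion may also have been aggregated already, since sonication can disperse fluorescent aggregates into the supernatant. This doesn't always happen, so check by extracting some cells with B-PER alone. A much yellower pellet than after sonication suggests aggregation, provided a soluble GFP control extracts well.

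The remaining half is probably usable. Spin it cold at top speed for ten minutes, bring the supernatant to 300 mM NaCl and remeasure the concentration.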